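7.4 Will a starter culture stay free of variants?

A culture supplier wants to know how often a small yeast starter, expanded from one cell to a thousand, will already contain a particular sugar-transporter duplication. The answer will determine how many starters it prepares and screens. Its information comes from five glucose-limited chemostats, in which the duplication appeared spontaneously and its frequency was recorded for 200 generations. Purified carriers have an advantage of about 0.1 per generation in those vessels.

The telling detail is that a rate inferred from strong selection in a chemostat is about to be used elsewhere. With formation rate μ per division, the chance of no event in n divisions is approximately exp(−μn). A Wright–Fisher fit to these sweeps inflates μ about three- to fivefold, despite matched effective population size. A true risk near 10% per starter could thus be reported as about a third. Close fits and correct fitness estimates offer no protection, since μ can compensate for mistimed dynamics.

Obtain μ from a model of the chemostat instead. Give the ancestor, carriers and other beneficial mutants growth rates gᵢ = rᵢS/(S + k), with maxima rᵢ and half-saturation constant k. Densities follow dxᵢ/dt = xᵢ(gᵢ − D) at dilution rate D. Glucose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y, for feed concentration S₀ and yield Y. One generation is ln(2)/D, and s = ln(2) × (r_carrier/r_ancestor − 1).

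Advance from inoculation in brief intervals, sampling Poisson numbers of divisions, washouts and mutations, and adopt the experiment's generation zero. Use 10,000–100,000 runs from wide log-uniform priors to train a neural posterior estimator, preferably a spline flow, confirming stability with independent training sets. Analyze each culture alone, retaining just the initial sweep if late reversals distort it, and try different rates and effects for competing mutations.

Next, give both models chemostat simulations with known parameters near the estimates, and tabulate interval coverage and estimated over true rate. Put into exp(−μn) either the chemostat rate or the Wright–Fisher rate divided by that ratio. As a labeled, provisional approximation for s near 0.1, divide the Wright–Fisher estimate by four and its lower and upper limits by five and three.

That shortcut is thinly supported and needs recalibration in other regimes. Even the chemostat rate remains model-dependent, so check the forecast against the first starters screened.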